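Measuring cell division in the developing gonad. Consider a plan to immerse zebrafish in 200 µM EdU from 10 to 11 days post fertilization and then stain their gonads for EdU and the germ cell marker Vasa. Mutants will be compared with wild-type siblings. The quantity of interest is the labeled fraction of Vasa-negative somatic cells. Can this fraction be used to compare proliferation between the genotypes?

Yes, it can. EdU immersion becomes misleading in these gonads when labeled soma is taken as proof that unlabeled germ cells are resting, since multiplying germ cells can stay negative. Results on that differ between labs, so anyone scoring germ cells should check labeling while their numbers are rising.

Here the cells being scored are somatic, and EdU remains suitable for them. Vasa serves only to exclude germ cells from the tally. Divide labeled somatic nuclei by all somatic nuclei in each gonad, and compare the age-matched genotypes as usual.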